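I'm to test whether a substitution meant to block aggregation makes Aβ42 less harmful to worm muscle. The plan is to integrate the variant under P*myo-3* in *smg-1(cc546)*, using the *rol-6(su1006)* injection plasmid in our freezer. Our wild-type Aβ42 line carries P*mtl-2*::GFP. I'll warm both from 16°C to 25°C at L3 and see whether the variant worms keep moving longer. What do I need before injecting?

I need a different injection mix. Rollers paralyze later than intestinal GFP worms even with identical Aβ constructs. The evidence is only anecdotal, but that lag is exactly what I would mistake for a successful substitution. Since I'm building the line anyway, matching markers costs almost nothing.

Separate integrants can also express different amounts, so I'll blot for total Aβ 24 hours after warming. I'll inject with P*mtl-2*::GFP, run both lines together, and call the variant less toxic only if its delay repeats at comparable Aβ levels.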